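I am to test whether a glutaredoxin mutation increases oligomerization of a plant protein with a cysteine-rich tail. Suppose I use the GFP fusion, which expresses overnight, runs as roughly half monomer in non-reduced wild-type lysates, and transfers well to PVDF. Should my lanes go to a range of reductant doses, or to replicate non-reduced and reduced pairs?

I would be judging linkage from a band that could fill up before linkage does. Once a signal is at its maximum, real differences vanish. Very cysteine-rich proteins can do this, running wholly as oligomer in every sample, probably because one bond retains a subunit as effectively as many. Partial reduction is then needed.

But that requires the monomer pool to be nearly exhausted, and this fusion leaves about half. The non-reduced lane already has room to move either way.

I will run the replicate pairs, using independent preparations and the usual N-ethylmaleimide at lysis, and compare oligomer/(monomer + dimer + oligomer) in the non-reduced lanes.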